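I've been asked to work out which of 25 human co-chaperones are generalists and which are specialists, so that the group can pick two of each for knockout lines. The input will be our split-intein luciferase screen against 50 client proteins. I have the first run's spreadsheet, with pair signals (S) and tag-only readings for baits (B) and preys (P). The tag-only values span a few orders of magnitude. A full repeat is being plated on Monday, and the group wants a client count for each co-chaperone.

The natural first move is to compute S/(B × P), set a threshold and count hits per bait. But that assumes background keeps pace with B × P, and in this assay it can lag well behind. Division would then inflate the whole row of a scarce co-chaperone and depress the row of an abundant one. Counting would accumulate the error, and my generalists might just be the worst expressers. Raw signal would tilt things the other way. I need the actual background relationship before I count anything.

1. I'll add around 80 presumed non-binding pairs to Monday's layout, spread over the full B × P range. Reshuffling co-chaperones and clients won't be enough, since many could really bind, so I need unrelated partners too.
2. I'll have them read in the same experiment as the candidates, some established interactions and every tag-only control.
3. I'll set a quarter of the negatives aside and fit log S = α + β·log(B × P) to the rest. Candidates stay out, because true generalists would drag the line upward.
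4. Every pair gets the score log S − α − β·log(B × P).
5. I'll plot the reserved negatives' scores against log(B × P), hoping for a flat, tight band with no bend. The fitted ones have zero slope by construction. I'll also compare how well raw, divided and fitted scores recover the established interactions.
6. I'll call hits above the negatives' 95th percentile, mark pairs beyond the calibrated range, and only then count clients.

At that cutoff, 50 tests should give two or three hits by chance, so a count that small means little. Real interactions can also be missed. Before anyone makes a knockout of an apparent specialist, I'll ask for a retest with the tags in another orientation.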